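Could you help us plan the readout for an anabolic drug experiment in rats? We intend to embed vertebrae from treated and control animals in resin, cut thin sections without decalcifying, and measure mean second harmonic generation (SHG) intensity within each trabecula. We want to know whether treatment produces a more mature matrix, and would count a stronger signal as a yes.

SHG arises from ordered collagen, whether or not it has mineralized. In healing sheep lamellar bone, deep osteoid has scant fibrils and can nevertheless appear brighter than mature bone. Your rats may behave similarly, in which case a drug that adds osteoid could raise your mean without maturing anything.

Start with a few sections from each group. Record SHG, then map calcium on the same sections and overlay the images using internal landmarks. Look for signal outside the mineral.

Next, divide osteoid intensity by bone intensity, subtracting background from both and using unsaturated regions whose lamellae run the same way. Stay clear of the mineral gradient, which spans around 10 µm in sheep. Only a ratio above one supports brighter osteoid in your vertebrae.

Let that pilot decide whether to map the whole series. If SHG reaches outside the mineral, try defining compartments from the calcium maps, and compare treated with control animals within each compartment. Drop the rule that a higher trabecular mean signifies maturity.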